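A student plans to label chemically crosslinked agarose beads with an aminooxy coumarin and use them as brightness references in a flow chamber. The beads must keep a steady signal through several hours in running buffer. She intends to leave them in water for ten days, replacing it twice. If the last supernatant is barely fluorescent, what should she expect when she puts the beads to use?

**1. Does the faint supernatant predict a steady signal?**

No. Slow release can produce a weak supernatant from beads that still contain plenty of free dye. Persistence for weeks is known for FAM on non-crosslinked agarose. For her coumarin beads it is a risk to check, because escaping dye would dim the references.

**2. How can she find out whether the dye moves?**

She should photobleach 10 µm spots inside three beads much wider than the spots, under running buffer. She should observe each for 500 seconds and one for up to two hours. Immobile dye leaves a well-bleached spot that stays dark. Beads soaked in free coumarin must show recovery at matching settings.

**3. What should she do if the fluorescence returns?**

Dissolving in DMSO, precipitating with acetone and soaking overnight in acetone is the first choice for non-crosslinked agarose, but her beads cannot dissolve. Frequent, stirred, mildly alkaline buffer washes might suffice, although they are unproven. She should try them, repeat the bleaching test, and use the beads as references only after they pass.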